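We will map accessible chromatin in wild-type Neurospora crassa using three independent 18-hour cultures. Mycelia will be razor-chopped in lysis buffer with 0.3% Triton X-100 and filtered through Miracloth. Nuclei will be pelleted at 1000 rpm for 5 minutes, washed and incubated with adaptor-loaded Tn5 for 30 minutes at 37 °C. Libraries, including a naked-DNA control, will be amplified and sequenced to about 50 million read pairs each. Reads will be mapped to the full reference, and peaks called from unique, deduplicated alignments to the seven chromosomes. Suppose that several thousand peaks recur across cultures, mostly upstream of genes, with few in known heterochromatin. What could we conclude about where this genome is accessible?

Let's follow the material through the tube. Chopping frees both nuclei and mitochondria, and Miracloth passes both. Triton permeabilises nuclei, but also disrupts mitochondria, exposing nucleosome-free DNA that Tn5 tags readily. The gentle spin and wash should leave much of that behind, though they will also sacrifice some small nuclei. Could the remainder swamp us? Even if 80% of reads were mitochondrial, we would have 10 million pairs before further filtering for a genome of about 40 Mb, which is ample for strong peaks. We would need losses well above 90%, or very few nuclei, to be in trouble, and thousands of recurring peaks argue against either. Mapping to the full reference also gives mitochondrial reads their proper destination.

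Next we have Tn5, PCR and the alignment filter. Neurospora heterochromatin is AT-rich and repeat-derived, so poor tagging, amplification or mapping could make it look closed. However, repeat-induced point mutation has diversified many repeats enough to map uniquely, and our naked DNA shares these biases. Wherever that control has reasonable coverage, missing peaks are informative. It also reveals whether sequence preference alone favours promoters.

So, with peaks standing above that control, we can conclude that accessibility is concentrated at promoters and other upstream, probably regulatory, regions, while mappable heterochromatin is comparatively inaccessible. This describes the average nucleus in 18-hour mycelia, and leaves open any repeats that the control cannot cover.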